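A curly tail is an odd result of deleting a gene in the kidney. But the mouse kidney driver γGT-Cre can also delete in the spine, even when a leg bone tests negative, possibly causing deformities that get blamed on the kidney. Specificity is known only where someone has looked.

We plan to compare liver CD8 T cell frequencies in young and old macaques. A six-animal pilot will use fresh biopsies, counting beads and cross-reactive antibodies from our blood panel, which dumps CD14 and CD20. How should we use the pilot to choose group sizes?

The estimate rests on an identity rule exported to another organ, where additional lineages may satisfy it.

- **Trusted label:** γGT-Cre corresponds to CD14.
- **Reassuring sample:** The leg bone corresponds to blood.
- **Overlooked target:** The spine may correspond to liver T cells.

In human liver, a donor-dependent share of CD8 T cells can bear CD14, apparently borrowed from myeloid cells, so dumping it lowers counts and removes strong cytokine producers. Human findings are mixed, and in macaques this is only a suspicion. Uneven losses would bias the pilot's mean downward and could distort its variance.

Run the pilot with CD14 on its own detector. Unlike a gene deletion, borrowed protein must be sought by staining. Measure it on strictly single CD3-positive, CD8-positive lymphocytes in both age groups, using Fc block, a fluorescence-minus-one control and paired blood. Calculate group sizes from totals that include verified CD14-positive T cells.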